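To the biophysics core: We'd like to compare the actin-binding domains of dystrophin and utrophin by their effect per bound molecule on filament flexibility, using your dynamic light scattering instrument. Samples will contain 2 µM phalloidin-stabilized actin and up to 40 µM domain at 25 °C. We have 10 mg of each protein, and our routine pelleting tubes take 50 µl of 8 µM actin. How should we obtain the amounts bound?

Your routine spins and scattering samples differ in polymer concentration. Affinities and capacities fitted in one setting are apparent values, and may mislead in another.

With myosin-binding protein C, thin evidence suggests that diluting actin can leave one fragment at half its calculated occupancy while another is unaffected. The reason is unknown, and your domains may escape it. If either behaved that way, though, you'd underrate its effect per molecule twofold.

Please measure both domains' binding directly at 2 µM actin, since neither depletion correction nor checking just one establishes that the constants transfer. Move to 200 µl samples to keep your usual pellet mass, and use the scattering buffer, with phalloidin, at 25 °C. Titrate each to 40 µM, and send us those occupancies for the analysis.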